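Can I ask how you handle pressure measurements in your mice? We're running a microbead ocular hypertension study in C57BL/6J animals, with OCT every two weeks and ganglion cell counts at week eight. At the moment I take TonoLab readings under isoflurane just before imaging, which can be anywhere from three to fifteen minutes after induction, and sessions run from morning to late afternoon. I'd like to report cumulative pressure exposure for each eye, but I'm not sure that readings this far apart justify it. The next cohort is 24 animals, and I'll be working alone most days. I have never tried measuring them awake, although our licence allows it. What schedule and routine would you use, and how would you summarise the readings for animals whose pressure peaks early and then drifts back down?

I'd switch to awake readings at a fixed time, separate from imaging. Isoflurane can lower pressure by several mmHg within minutes, and daily rhythm adds similar variation, so your current readings support only a rough exposure estimate.

1. Habituate the mice for one to two weeks, with a few minutes daily in a soft restraint cone secured to a platform. Clamping the tonometer helps when working alone. Avoid scruffing or pulling the lids, as both raise pressure.
2. Collect baselines on three separate days. Measure on days 1, 3 and 7 after injection, twice weekly through week four, then at least weekly.
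3. Keep to the same two-hour window relative to lights-on, before any anaesthesia. Allow about five minutes per mouse, and consider two staggered groups of 12 with treatments balanced between them.
4. Let each mouse settle for two or three minutes, then average three instrument results per eye from the central cornea. Alternate which eye goes first, and note corneal oedema, which can distort readings.

If awake readings remain erratic in a pilot of a few mice, use isoflurane for the whole cohort. Induce one animal at a time and measure at a fixed interval, such as three minutes after induction starts, before dilating.

For exposure, calculate the trapezoidal area under the curve of injected minus fellow eye pressure through day 56, in mmHg·days, using the actual dates. Use each eye's own baseline if both are injected. This handles an early peak without letting the more frequent early readings dominate. Also report peak pressure and days above a preset threshold, such as 5 mmHg over control, because a spike and a sustained rise can give the same area. Keep animals whose pressure drifts down, and call the result estimated daytime exposure.

Analyse the existing cohort separately, adjusting for time of day and anaesthetic delay if you logged them.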